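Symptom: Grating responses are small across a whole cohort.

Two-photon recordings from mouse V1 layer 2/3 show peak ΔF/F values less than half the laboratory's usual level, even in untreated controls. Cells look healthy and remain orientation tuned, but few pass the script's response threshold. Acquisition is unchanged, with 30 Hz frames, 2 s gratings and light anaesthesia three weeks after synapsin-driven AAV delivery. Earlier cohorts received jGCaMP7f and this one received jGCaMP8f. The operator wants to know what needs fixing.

Likely cause: The old benchmark does not fit the new indicator. In this protocol, healthy jGCaMP8f tissue gives peaks about 60% smaller than jGCaMP7f tissue. Its stronger single-spike signal is a poor guide, because short peaks slip between frames and its quick decay and more linear response probably reduce summation over a spike train.

Remedy: Work through these steps before replacing virus or excluding animals.

1. Standardize processing. Remove 0.7 times the neuropil signal and compute (F − F0)/F0, where F0 is the mean over the 0.7 s preceding the stimulus. Use each cell's peak at its preferred grating, five trials and the same inclusion rules for both cohorts.
2. Convert the benchmark, which is the most important correction. Multiply the jGCaMP7f value for the 75th percentile of peaks by about 0.4. The equivalent multipliers are about 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. Trimming the old norm by 10% or 20% still leaves normal jGCaMP8f animals failing.
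3. Replace the fixed response threshold with a one-way ANOVA for a stimulus-evoked increase at P < 0.01. For decay fits, additionally require the trial-averaged peak to clear baseline by four standard deviations.
4. Establish normal limits from healthy controls carrying the same indicator, with one score per animal. Do this for responsive fraction as well. The multipliers have a small evidence base and supply no normal range.
5. Measure the sampling loss. Acquire a narrower field at about 120 Hz, then compare its peaks with those left after keeping every fourth frame. Repeat on blank periods to account for noise. Do not assume faster scanning will restore the old amplitudes.

If controls remain far below the converted value, inspect expression, window quality and anaesthesia. For awake mice, time-averaged scores, or other stimuli, frame rates, cell types or expression methods, measure new multipliers first.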